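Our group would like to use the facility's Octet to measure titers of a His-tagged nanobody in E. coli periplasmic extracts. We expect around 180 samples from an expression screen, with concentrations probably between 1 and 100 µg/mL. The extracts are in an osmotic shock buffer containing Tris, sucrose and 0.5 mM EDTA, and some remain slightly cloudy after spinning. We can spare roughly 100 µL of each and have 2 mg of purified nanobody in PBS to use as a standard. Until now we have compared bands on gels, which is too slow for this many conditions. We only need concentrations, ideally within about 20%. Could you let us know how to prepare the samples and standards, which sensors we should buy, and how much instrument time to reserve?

Buy two trays of anti-penta-His (HIS1K) sensors, plus a third for standards and repeats unless regeneration proves reliable. Avoid Ni-NTA, which is vulnerable to EDTA. Protein A is an alternative if your nanobody binds it.

Respin or filter the extracts, then dilute 20 µL into 180 µL of PBS with 0.1% BSA and 0.02% Tween 20 in black plates. Prepare duplicate twofold standards from 20 to about 0.08 µg/mL, plus blanks, in 10% empty-vector extract to match the sucrose and background. Read initial binding rates for 120 seconds at 1,000 rpm.

Reserve two hours for a pilot, checking for 80 to 120% spike recovery and agreement between dilutions, then half a day for the screen. Repeat weak samples at fourfold dilution with matching standards and a 300-second read.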